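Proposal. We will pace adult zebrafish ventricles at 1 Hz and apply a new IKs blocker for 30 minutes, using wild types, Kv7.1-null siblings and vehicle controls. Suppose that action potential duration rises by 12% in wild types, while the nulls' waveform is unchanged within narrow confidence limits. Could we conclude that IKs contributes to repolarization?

Review. Inferring a current from one blocker is risky whenever the drug can move the readout by another route. In dendrites, T-type calcium blockers also shrink the voltage spike, probably exaggerating their target's share of calcium entry. In zebrafish hearts, JNJ303 prolongs action potentials despite barely blocking the fish IKs channel, and so probably acts off-target.

That error needs an action independent of the intended channel. Such an action would show in your nulls, and on your supposition they don't respond. The prolongation therefore depends on Kv7.1, and the usual reading stands. Report the vehicle-corrected change with its confidence interval, and conclude that IKs contributes at this pacing rate.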